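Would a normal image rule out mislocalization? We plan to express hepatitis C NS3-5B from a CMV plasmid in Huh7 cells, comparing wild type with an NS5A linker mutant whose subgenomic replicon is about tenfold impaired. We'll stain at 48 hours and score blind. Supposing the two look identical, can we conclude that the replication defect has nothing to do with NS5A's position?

Best answer: You would be inspecting a part while the machinery it belongs to is idle. Faults that appear during operation needn't show at rest. Your plasmid supplies protein without RNA replication, so a normal picture could lead you to discard a real localization defect.

S225A illustrates the uncertainty. It gathers near the nucleus during replication and from a T7 plasmid, but reportedly looks normal from a CMV plasmid. The CMV evidence is thin, and the discrepancy is unexplained. Other mutants cluster from T7 plasmids but not in replicons. You could write only "no detectable difference in this expression system."

Results differ among labs, so check your own mutant in replicating cells, whichever way the plasmid comes out. Image its replicon at 72 to 96 hours beside wild type, a polymerase-dead control and two unrelated, equally impaired mutants, for example in domain II. Confirm that replication and viral protein are similarly reduced at that time, then measure each punctum's shortest distance to the nuclear outline. If your mutant moves and the matched pair resemble wild type, reduced replication alone doesn't explain the move.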